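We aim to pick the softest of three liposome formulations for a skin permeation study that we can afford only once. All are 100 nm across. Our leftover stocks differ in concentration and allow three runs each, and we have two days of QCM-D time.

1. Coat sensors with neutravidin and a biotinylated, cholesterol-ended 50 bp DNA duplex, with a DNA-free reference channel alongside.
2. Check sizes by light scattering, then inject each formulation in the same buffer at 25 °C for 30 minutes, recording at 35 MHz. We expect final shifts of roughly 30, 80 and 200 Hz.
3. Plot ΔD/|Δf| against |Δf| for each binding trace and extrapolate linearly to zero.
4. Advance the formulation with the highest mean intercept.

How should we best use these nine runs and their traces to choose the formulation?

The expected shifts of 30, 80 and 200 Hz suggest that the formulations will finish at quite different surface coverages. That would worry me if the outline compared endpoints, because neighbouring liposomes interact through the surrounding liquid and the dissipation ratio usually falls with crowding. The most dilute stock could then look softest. Does extrapolating to zero remove that bias? It does only if the ratio approaches its limit along a straight line. These liposomes are held above the surface, where they can move and disturb the liquid around their neighbours, and I have no assurance that this coupling fades linearly as they get sparser. If the curve keeps steepening toward low coverage, a fit ending at 30 Hz will give a higher intercept than one ending at 200 Hz, even for identical particles. We would risk choosing whichever formulation binds least, and triplicates would repeat the error.

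We can avoid that assumption because the traces overlap. With size, tether and buffer matched, equal frequency shifts should mean roughly equal coverage. I would run each formulation three times, zero both signals just before injection, and read ΔD at the same |Δf| in every trace, say 25 Hz. I would advance the formulation with the highest mean ΔD there as the likely softest, calling the leaders tied if their gap is within the scatter between runs.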